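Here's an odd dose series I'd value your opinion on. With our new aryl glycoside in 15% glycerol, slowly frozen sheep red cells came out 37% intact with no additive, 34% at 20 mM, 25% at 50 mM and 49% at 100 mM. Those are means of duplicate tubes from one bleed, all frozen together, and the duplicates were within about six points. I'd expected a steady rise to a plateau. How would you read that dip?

The dip could well be real. In slowly frozen red cells, an aryl glycoside can protect at one dose yet do worse than glycerol alone at half that dose, so don't assume a steady rise. The cause is uncertain, but it may add osmotic or membrane stress that its protection outweighs only at the higher dose.

Your data don't establish that yet. With duplicates up to six points apart, 37% and 34% are indistinguishable, so the shape rests on one pair of tubes at 50 mM. If both came from one solution, their agreement says nothing about whether it was made correctly. The gain at 100 mM is the same size and just as provisional.

The main alternative is ordinary freezing variation, especially if you didn't seed, because tubes frozen together still nucleate at different temperatures and neighbors share a cooling rate. Next is a preparation difference, such as the additive stock displacing some glycerol or salt, or unequal waits before freezing.

Repeat with 0, 20, 35, 50, 75 and 100 mM in triplicate, adding 150 mM if it dissolves, since recovery may rise further or fall again. Make fresh zero and top-dose solutions with identical glycerol and salt, and blend them for the intermediate doses. Give every tube ten minutes at room temperature before cooling, because cold or skipped incubation can also make such an additive harmful. Randomize positions and thawing order, and seed at about −5°C. If any of the old 50 mM solution remains, run it alongside. Keep unfrozen tubes at every dose, and measure hemolysis against each tube's own fully lysed total so that uneven cell loading cancels out.

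If only the old solution dips, it was the preparation, and if neither does, it was probably scatter or timing. A trough that returns and extends into neighboring doses is probably real, and worth confirming on two more bleeds. Lysis in the unfrozen tubes would then implicate direct membrane damage, though its absence doesn't exclude harm during freezing. The best exposure for your compound and sheep cells needs checking, so compare post-thaw recovery after 0, 5, 10 and 30 minutes, at room temperature and on ice, with matched glycerol controls. Include 100 mM glucose too, because if it matches your compound, the gain may simply come from extra sugar. If your compound beats it across bleeds, you have a useful working dose whatever happens at 50 mM.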